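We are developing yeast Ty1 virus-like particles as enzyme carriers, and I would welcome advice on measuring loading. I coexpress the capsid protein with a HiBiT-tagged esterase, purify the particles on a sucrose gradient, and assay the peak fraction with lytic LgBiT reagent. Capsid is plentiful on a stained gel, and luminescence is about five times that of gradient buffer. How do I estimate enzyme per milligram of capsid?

You have abundant particles, little light, and a blank with no particles in it. Untagged MMLV/VSV-G particles can give signal in this assay that particle-free blanks miss. Whether Ty1 does so is unknown, but even a small background would matter here, so test it directly.

Purify three independent batches with untagged esterase alongside your tagged material. Quantify capsid independently, for example by gel densitometry against protein standards. Assay both types undiluted, 1:10 and 1:100 on a shared plate with buffer and HiBiT standards.

For buffer-corrected values in the linear range, compute S = T − U × (Pt/Pu), where T and U are tagged and untagged luminescence, and Pt and Pu are the corresponding capsid inputs. S must exceed three standard deviations of the untagged batches at that input before you convert it to enzyme and divide by capsid mass. Failing that, the esterase is undetected above particle background.

Verify a faint positive by immunoblot. To claim enclosure, add protease protection on both tagged and untagged batches.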